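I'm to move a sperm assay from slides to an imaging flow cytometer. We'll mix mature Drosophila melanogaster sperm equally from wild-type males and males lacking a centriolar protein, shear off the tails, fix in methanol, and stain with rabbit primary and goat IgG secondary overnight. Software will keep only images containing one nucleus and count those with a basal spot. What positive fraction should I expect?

Clumps are the standard worry in cytometry, but the single-nucleus gate excludes them. I'm less comfortable with a classifier that equates a well-placed spot with the antigen. It can reject diffuse haze, but a reagent that collects at one anatomical site produces exactly the shape it is looking for.

On slides, most goat and donkey IgG secondaries tested collect at the centriolar region of these sperm with no primary at all. The cause is unknown, so carryover to a sheared suspension is only my suspicion. I'd nominally expect up to half to be positive, but could get nearly all, and then wrongly doubt the mutant stock.

Before mixing anything, I'll run secondary-only mature sperm through the entire preparation and the same gates. Dissociated early germ cells would be no test, since those stages can look clean anyway. I'll plan on an anti-rabbit VHH nanobody or chicken IgY in place of the goat antibody. The evidence for them covers few conjugates, so I'll require essentially no basal spots in that run. Matched nonimmune rabbit IgG and fully stained mutant sperm should be negative too before I trust a fraction from the mixture.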